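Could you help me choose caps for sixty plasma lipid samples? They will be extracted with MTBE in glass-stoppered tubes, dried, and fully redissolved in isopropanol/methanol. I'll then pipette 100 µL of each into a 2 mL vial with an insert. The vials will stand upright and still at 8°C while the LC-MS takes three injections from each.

Repeated piercing near organic solvent is worth a thought, because a broken lining lets liquid extract the material underneath. That requires the liquid to reach the break. When a robot pierces PTFE/silicone septa and vortexes MTBE against them, the silicone sheds abundant polysiloxanes, and the job calls for plain PTFE discs and a conical side-port needle.

Your mixing, however, is finished before the samples enter these vials. They stay at the bottom of the inserts, and nothing washes the punctures. Use ordinary PTFE/silicone septa, with the PTFE facing the sample, and keep the standard autosampler needle. They will reseal between your three injections, as you want them to.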